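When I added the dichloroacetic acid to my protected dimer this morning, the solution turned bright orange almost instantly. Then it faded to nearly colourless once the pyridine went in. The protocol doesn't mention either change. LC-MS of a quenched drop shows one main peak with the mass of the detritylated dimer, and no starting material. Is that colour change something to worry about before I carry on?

No, both changes are exactly what should happen. The orange is the dimethoxytrityl cation, released when the acid removes the protecting group. Pyridine neutralises the acid, allowing water or alcohol in the mixture to trap the cation as a colourless compound. Your LC-MS confirms that the reaction is complete, so carry on.

Keep the pyridine in excess when you concentrate, about two equivalents or more relative to the acid, to protect against depurination. If the orange returns on the evaporator, just add a little more.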